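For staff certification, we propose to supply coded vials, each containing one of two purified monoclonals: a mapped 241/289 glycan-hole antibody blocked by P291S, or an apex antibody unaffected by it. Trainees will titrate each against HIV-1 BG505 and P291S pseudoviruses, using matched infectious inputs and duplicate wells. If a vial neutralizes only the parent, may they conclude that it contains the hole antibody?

Reviewers commonly worry about unequal virus doses, but the inputs here are matched. A subtler issue is identification by a single substitution, which can disable several binding sites while only one is blamed. P291S blocks neighbouring C3/V4 antibodies as well as hole antibodies. In immune plasma, it can therefore exaggerate hole responses unless read with other knock-ins and C3/V4 mutants.

For that confusion to arise, the sample must be able to contain a second kind of antibody that the substitution blocks. These vials cannot. There is no C3/V4 antibody in the set, and the only alternative is known to tolerate P291S.

I support the conclusion and the design as written. Have trainees compare the two curves for each vial, identifying the hole antibody where neutralization is lost and the apex antibody where it is retained.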